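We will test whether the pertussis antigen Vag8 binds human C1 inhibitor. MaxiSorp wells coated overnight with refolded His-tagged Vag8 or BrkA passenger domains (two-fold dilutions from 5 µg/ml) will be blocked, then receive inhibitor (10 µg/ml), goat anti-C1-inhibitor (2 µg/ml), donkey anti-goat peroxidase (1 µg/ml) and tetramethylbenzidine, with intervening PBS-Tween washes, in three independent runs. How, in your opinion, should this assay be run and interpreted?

Colour in this assay reports retained peroxidase, so the first question is whether either antibody could attach to Vag8 without C1 inhibitor. Such binding would increase with coating concentration and resemble the desired result. However, antibodies at 1 to 2 µg/ml generally give little background in blocked, Tween-washed wells, and BrkA provides a closely matched comparison as another refolded, His-tagged autotransporter passenger. General stickiness or recognition of the tag or shared contaminants should appear with both proteins. A strong false signal confined to Vag8 would require selective recognition of it by goat or donkey IgG, which there is little reason to expect. A few wells without inhibitor at the highest coating concentration can document this.

A second consideration is that refolding and adsorption can alter the proteins. Some molecules will be misfolded or have their binding surface against the plastic, but only a fraction need remain accessible. The inhibitor is supplied at roughly 100 nM, which should reveal a reasonably stable interaction. This would mainly limit the interpretation of a negative result.

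The assay can therefore be run as planned. Both dilution series should share a plate, with blocked, uncoated wells for background subtraction. Purified BSA is a suitable blocker because it avoids the C1 inhibitor present in serum. Incubations of about an hour are reasonable, and all wells should receive the same development time before being stopped with acid and read at 450 nm, short of saturation. The expected result is a signal that rises with Vag8 coating while BrkA stays near background, supporting direct, selective binding of C1 inhibitor to the Vag8 passenger domain. The midpoint is not a dissociation constant, since the titration varies the coating rather than the soluble partner.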